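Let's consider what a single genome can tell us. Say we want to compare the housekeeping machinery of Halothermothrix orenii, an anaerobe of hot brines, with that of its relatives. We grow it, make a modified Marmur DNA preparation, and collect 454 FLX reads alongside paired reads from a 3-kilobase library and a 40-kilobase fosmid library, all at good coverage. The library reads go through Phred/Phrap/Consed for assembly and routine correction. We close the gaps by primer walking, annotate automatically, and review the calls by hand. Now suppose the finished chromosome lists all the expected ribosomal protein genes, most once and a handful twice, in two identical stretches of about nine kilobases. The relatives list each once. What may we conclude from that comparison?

We are counting genes in an assembly, so we should ask whether one region could have been written out twice. Assemblers usually make the opposite mistake with identical repeats, collapsing them into one. Our data also constrain the layout well. The 3-kilobase pairs tie each end of each copy to its neighbouring sequence, and the 40-kilobase fosmids span a nine-kilobase stretch with plenty to spare. An invented copy would leave unsupported junctions and clusters of pairs at the wrong spacing, which are just what correction and gap closure expose. With good coverage and a closed chromosome, such an error is very unlikely to survive.

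We can therefore read the count as it stands. Since the extra genes lie together, one event explains them all, and their identical sequence suggests either a recent origin or continuing gene conversion. We conclude that our strain of H. orenii has the full expected set of ribosomal protein genes, with a handful present twice through a duplication of about nine kilobases that its sequenced relatives lack.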